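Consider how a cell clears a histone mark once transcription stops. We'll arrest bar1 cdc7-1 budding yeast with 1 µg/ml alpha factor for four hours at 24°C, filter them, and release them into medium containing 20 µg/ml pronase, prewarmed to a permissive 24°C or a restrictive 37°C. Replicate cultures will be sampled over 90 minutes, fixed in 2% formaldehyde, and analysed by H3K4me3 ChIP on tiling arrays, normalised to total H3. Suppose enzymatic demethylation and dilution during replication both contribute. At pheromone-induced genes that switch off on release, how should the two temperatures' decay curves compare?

Let's draw both curves starting from the same high H3K4me3 level. Filtering and pronase remove the pheromone, so the induced genes shut off and cells pass Start at either temperature. At 24°C, we have demethylation plus replication, which adds largely unmethylated H3 and can roughly halve the mark per H3. At 37°C, origins don't fire, so we lose that dilution.

Could the block leak? We would need a large fraction of cells to replicate within 90 minutes to erase the contrast. Prewarmed medium gives the mutant kinase time to fail before origins would fire, so that is unlikely. If a tenth escaped, dilution would remove only about a tenth of the signal. DNA content by flow cytometry will show this.

Next we ask what else the handling does. Pronase stays outside intact cells, and both cultures share the filtration, but only one gets heated. Warming causes a transient stress response and may speed demethylation or histone exchange. This is the more substantial concern, since to cancel replication it would need to supply one extra halving of the mark. Over the short span of S phase that is demanding, although over the full 90 minutes it could narrow or close the gap. We should therefore look hardest around S phase, and use a CDC7 strain at both temperatures before assigning a percentage to each mechanism.

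We expect the mark to fall at both temperatures, but more slowly or less completely at 37°C. Early on, the curves should be close, with the warm culture possibly slightly ahead. As the 24°C cells replicate, roughly 30 to 60 minutes after release, their curve should drop below the other, with dilution itself contributing at most about twofold. The continuing decline at 37°C represents replication-independent removal.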